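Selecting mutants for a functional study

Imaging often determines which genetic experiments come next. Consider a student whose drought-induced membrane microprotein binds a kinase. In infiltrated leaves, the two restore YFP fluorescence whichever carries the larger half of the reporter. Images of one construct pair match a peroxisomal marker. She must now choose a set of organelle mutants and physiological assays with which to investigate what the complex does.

Her choice is only as sound as the localization beneath it. When a protein is smaller than its tag, the tag may eliminate one destination and spare another. The peroxisomal signal could thus be real but incomplete, and a screen confined to peroxisomes would overlook a function elsewhere. Using the smaller reporter fragment offers no guarantee against this.

Three variables should be tested before seed is ordered. The first is fragment assignment. Both reciprocal pairs are imaged with the entire marker panel, alongside negative and single-fluorophore controls, and scored independently in three experiments. The second is tag position, which is tested by repeating the comparison with the microprotein labeled at its other terminus. The third is abundance. Leaves are examined three days after infiltration at a combined OD600 near 0.3, and the density is then varied.

Any compartment that appears reproducibly at low expression remains a candidate for genetic study, even if only one configuration reveals it. Evidence on the frequency of such omissions is sparse, and immunolocalization of the untagged microprotein provides an independent check.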